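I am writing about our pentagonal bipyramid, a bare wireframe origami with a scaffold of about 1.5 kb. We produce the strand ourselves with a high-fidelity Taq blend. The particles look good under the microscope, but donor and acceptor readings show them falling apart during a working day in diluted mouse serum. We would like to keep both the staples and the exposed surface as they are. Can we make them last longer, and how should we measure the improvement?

Build a modest number of phosphorothioate linkages into the scaffold. Run asymmetric PCR with 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄, giving each base as 160 µM dNTP and 40 µM α-thio-dNTP. Purify and anneal as before.

That 20% share is the decision that matters most. Roughly 15–20% can double the proportion still intact at ten hours. Going higher seems attractive because product keeps appearing on the gel, yet assembly is compromised at 35% and poor at 50%. Misfolded particles are easy prey for nucleases, and raising the staple concentration is unlikely to restore them.

Since this window has only narrow support, test 0, 10, 15, 20 and 35% on your bipyramid. Look for unfolded scaffold by microscopy, and put every sample in the same lot of serum.

Record donor intensity with acceptor (I_DA) and without it (I_D), then compute E = 1 − I_DA/I_D. Add DNase at the end and report (E − E_digested)/(E_initial − E_digested) as the intact fraction. This describes only the region near the dyes, so let the images and survival together decide, regardless of which PCR yields most.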